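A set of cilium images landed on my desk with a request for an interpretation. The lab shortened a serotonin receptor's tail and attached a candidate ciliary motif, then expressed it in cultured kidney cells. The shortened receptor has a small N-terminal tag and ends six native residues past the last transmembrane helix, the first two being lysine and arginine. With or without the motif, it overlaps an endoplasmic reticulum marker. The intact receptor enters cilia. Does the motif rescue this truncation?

Retention can mislead when a cut flush with the helix removes the basic residues that seat it, because even a working motif may then fail to get the protein out. Here the native lysine and arginine are still present, so I have nothing to restore. I will score background-subtracted ciliary signal over whole-cell signal as usual and report that the motif does not rescue this truncation. That leaves open what it could do in an exportable protein. Any follow-up belongs with other folding or export defects.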